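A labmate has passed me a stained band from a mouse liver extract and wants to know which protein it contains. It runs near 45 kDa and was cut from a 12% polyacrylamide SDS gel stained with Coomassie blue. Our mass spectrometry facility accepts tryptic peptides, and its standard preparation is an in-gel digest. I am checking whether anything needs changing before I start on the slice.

Poor recovery would worry me if I were melting agarose in iodide and catching the protein on silica. There, protein tends to stay on the column unless about 1% thiol goes in before heating. This slice is polyacrylamide, which will not dissolve that way, and the digest involves neither melting nor binding intact protein to a silica membrane. The standard preparation is right. I will dice and destain the band, reduce and alkylate as usual, digest with trypsin overnight and extract the peptides for the facility.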